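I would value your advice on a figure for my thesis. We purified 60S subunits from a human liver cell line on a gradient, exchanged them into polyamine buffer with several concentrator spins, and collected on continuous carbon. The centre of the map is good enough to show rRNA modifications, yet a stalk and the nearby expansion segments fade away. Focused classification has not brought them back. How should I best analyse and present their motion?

Maps like this arise when particles agree at the centre but differ at the edges, so that averaging erases the outer features. Natural motion does that, but so does damage. Your spins depleted the gradient sucrose, which may shield free subunits at the membrane or the air–water interface. Carbon does not ensure protection, and damaged particles can still give a 2 Å core. Classification alone cannot tell you why they differ.

Before drawing the figure, check whether the faded features lie on one potential contact face, and make another batch. Dilute the fractions sixfold to reach 12% sucrose, using a diluent whose percentage is (72 − pool percentage)/5. Spin down to about 2 µM without refilling the concentrator. A last-minute tenfold dilution in your polyamine buffer then gives 1.2%.

View both maps at about 6 Å, using matched particle counts. Restored features point to a preparation artefact, though you should expect the L1 stalk and expansion segments to remain somewhat blurred. The best dose is not established, so screen around 1.2% too.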